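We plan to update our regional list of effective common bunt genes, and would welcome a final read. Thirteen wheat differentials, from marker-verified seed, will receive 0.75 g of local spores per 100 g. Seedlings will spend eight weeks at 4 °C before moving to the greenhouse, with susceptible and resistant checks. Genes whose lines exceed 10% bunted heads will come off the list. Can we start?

Mislabelled differentials are the usual fear, but your verified seed answers that. What stops me is that plants with an artificial early life will decide advice about real crops. Such an upbringing can change development and leave an organism unusually easy to overcome. Heartworm larvae grown in culture, for example, are immobilised by far less drug than those grown in animals, probably because they are frail despite looking active.

Your chilled seedlings may look just as healthy, yet let through a fungus that they would resist outside. You risk delisting good genes, and your checks would not warn you, because very susceptible and very resistant lines behave much the same in both places.

Please revise the plan first. The 10% cutoff does not hold across field and greenhouse: identical spores can overcome more differentials indoors, probably because the long, unbroken cold weakens some resistances. Keep your inoculation rate, but sow outdoors in autumn when the soil is at 5–10 °C. Use at least two randomized blocks with about 140 plants per plot, and repeat for a second season. Delist a gene only when field incidence repeatedly exceeds 10%. If it fails only in the greenhouse, that failure is unconfirmed, so keep it listed and flag it as possibly sensitive to environment.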